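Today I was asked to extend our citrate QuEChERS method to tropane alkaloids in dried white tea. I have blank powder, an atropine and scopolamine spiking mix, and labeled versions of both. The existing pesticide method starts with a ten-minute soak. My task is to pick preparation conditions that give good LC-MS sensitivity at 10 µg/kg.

I expect that soak to cost me a lot of signal. Both compounds will be positively charged in this buffer, so they will probably favor the water over the acetonitrile I collect. My default will be dry powder, acetonitrile only, and half an hour on the shaker, with salts afterward. Since the evidence is slim, I will also soak some equally spiked portions and use the same amount of acetonitrile. I will compare unadjusted areas, because the labels would mask any loss. Unless soaking proves worthwhile there, it stays out.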